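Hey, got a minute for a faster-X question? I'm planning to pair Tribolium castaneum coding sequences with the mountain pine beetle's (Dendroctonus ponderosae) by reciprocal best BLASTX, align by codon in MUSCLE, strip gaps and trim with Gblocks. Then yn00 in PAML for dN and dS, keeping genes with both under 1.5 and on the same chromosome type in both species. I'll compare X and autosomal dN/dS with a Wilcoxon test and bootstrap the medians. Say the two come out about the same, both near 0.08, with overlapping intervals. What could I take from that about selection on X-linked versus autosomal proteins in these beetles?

Let's start with the denominator, since dS is our neutral yardstick. These are a darkling beetle and a weevil, separated by very roughly 200 million years. Over that span we expect several substitutions per synonymous site, so most genes will be saturated. yn00 corrects for multiple hits, but it can't recover a distance once the sites are effectively randomised. Its estimates then depend heavily on codon usage, base composition and noise.

Does keeping dS under 1.5 rescue us? At this distance it probably discards most genes, leaving those with strong codon bias, synonymous constraint or chance underestimates. Their dS values crowd beneath the ceiling. Reciprocal matching and Gblocks also favour conserved proteins and regions, narrowing dN.

We might hope that all this cancels between X and autosomes, but they can differ in mutation rate and codon bias, so the same cutoff selects different slices of each. It also forces their denominators to look alike, erasing the rate difference that dS was supposed to correct. Faster-X effects are often only tens of percent, which this distortion could easily hide. Bootstrapping just resamples the same filtered genes.

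So we could say that the surviving proteins are strongly conserved in both groups, but matching medians near 0.08 wouldn't show equal selection or the absence of faster-X. Let's inspect unfiltered dS and the fraction retained for each chromosome type, then repeat with a close relative such as T. freemani. For the distant pair, amino acid divergence among expression-matched genes is safer, although it can't separate mutation from selection.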